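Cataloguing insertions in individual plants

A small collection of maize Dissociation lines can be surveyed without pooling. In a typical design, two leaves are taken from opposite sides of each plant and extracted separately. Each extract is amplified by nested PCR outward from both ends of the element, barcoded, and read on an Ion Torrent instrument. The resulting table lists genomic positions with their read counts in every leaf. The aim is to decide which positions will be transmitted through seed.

Each count is the product of dozens of rounds of copying a particular junction. A junction with relative efficiency e yields e^n after n cycles, so a modest handicap can leave it a hundredfold behind. Counts therefore say little about dosage, and real insertions often show only one end. Filters based on typical abundance or paired junctions lose them.

The handicap, however, is much the same in both leaves, which makes replication the useful test. Bring the two orientations to one coordinate by shifting reverse-read starts left by the duplication length minus one, which is seven bases here. Sum the ends, and multiply by the mean library total divided by that library's total. Set a low floor from background in unrelated plants. Call an insertion germinal when it clears the floor in both leaves, from either end, even at unequal counts. A site in just one leaf is probably somatic.

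Two extracts of one leaf cannot substitute, because they may share a somatic sector. Confirm transmission in progeny, including weakly supported calls.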